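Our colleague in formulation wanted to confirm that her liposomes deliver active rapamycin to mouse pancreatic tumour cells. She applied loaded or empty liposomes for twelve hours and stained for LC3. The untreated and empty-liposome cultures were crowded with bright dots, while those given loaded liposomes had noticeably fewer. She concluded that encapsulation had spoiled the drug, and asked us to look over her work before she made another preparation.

Keep the preparation, and establish which way trusted free rapamycin moves LC3 in these cells before judging it. Such dotted controls suggest high basal flux, where mTOR inhibition can empty the autophagosome pool by hastening clearance. Fewer dots could therefore mean successful delivery, although this is unproven in her model. She should repeat both treatments and their controls with and without chloroquine, checking viability. If free drug also lowers puncta and LC3-II, chloroquine prevents both falls, and her loaded liposomes alone suppress phospho-S6, they are delivering active drug.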